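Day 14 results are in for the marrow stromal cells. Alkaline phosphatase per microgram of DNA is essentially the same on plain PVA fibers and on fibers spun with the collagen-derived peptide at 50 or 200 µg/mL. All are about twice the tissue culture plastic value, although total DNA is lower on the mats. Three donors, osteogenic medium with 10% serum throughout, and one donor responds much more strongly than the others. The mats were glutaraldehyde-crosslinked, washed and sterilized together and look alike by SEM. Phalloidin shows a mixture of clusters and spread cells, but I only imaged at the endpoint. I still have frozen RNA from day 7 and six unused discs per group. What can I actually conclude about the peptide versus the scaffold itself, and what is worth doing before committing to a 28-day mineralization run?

You can conclude that the peptide gave no detectable ALP benefit at either loading under these conditions. The twofold increase goes with the scaffold, but it could reflect clustering, cell density or selective attachment. Poor DNA recovery from mats would also inflate the ratio. Compare each donor with its own controls, bearing in mind that three donors can't exclude a modest effect.

My best bet is that cells see very little peptide. Crosslinking can preserve the fibers without securing it, so much may have washed out at either loading, and some may be buried. Serum proteins and osteogenic supplements could mask what remains.

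Use three discs per group for a two to four hour serum-free attachment assay with phalloidin, one per donor. Better spreading on peptide mats would suggest it is accessible. Use two more for a matched comparison in serum, and spike the last with a known cell number to check DNA recovery. Run the day 7 RNA for RUNX2, SP7, ALPL and IBSP against two stable reference genes.

If attachment or expression improves consistently across donors, go ahead with mineralization, including cell-free mats because scaffolds can trap calcium and alizarin red. If both are flat, surface-couple the peptide first, with collagen-coated mats as a positive control. Alternatively, if yours are PVA/poly(acrylic acid)/glutaraldehyde mats cured in HCl vapor, soak fresh ones, including plain controls, in 1 M NaOH for 12 hours before any washing to limit leaching. Your peptide may not tolerate alkali or stay for 28 days, so repeat the attachment assay and track retention with a fluorescent version.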